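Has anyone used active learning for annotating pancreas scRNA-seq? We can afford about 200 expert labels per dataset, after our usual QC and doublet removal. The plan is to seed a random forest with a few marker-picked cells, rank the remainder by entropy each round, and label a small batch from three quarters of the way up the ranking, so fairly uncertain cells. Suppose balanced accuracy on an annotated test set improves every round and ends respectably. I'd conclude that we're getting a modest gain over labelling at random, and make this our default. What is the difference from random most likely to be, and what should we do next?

Yes, active learning has been used for single-cell annotation, and the usual expectation is that uncertain cells teach a classifier more than random ones. Your rising curve wouldn't establish that, though, because random labels would also improve a forest that starts from a handful of cells.

Could your rule actually lose? Uncertainty sampling can waste labels on doublets and damaged cells, but your filtering reduces that risk, along with the main reason for avoiding the top of the ranking. A poor seed could hurt too, although marker picking helps, and the random comparison would share it.

What matters more is which cells sit at the 75th percentile. Pancreas data are usually dominated by a few well-separated types, such as alpha, beta, acinar and ductal cells, while epsilon, Schwann and immune cells are scarce. Once the forest has learned the common types, I'd expect the rare and truly confusing cells to crowd into the top few percent of entropy. Three quarters of the way up, you would mostly find slightly noisy members of types it already knows.

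That could sustain itself, since poorly learned types stay above your sampling window and never get labelled. Random sampling at least gives a type at 1% frequency about two of your 200 labels. Balanced accuracy weights that type as heavily as beta cells, so missing a few is costly even if the final score looks respectable. Your rule would fare better if over a quarter of the cells stayed truly ambiguous, but that seems unlikely here.

I therefore expect no gain over random, and more likely a small loss, though I'm less sure of the sign than of the lack of benefit. Before adopting it, use your annotated data to simulate random, 75th percentile and highest entropy selection, with matched starting cells and budgets over repeated runs, and compare recall by cell type. I expect highest entropy to be the better default.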